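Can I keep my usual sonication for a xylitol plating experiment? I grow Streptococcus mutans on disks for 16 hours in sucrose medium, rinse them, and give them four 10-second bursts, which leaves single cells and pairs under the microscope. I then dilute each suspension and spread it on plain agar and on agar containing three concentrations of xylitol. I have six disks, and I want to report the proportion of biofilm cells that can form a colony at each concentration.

Yes, keep your four bursts. Xylitol causes dispersal trouble when a living, intact biofilm sits in it. Within about four hours the film can toughen, apparently because stressed cells make a surface lectin that fastens them to matrix glucans. A routine set on untreated films then leaves clumps, each giving one colony, and you would need to recalibrate on the toughest treated group.

Your cells first meet xylitol on the agar, after they have been separated and spread. Every plate from a given disk receives the same suspension, so xylitol cannot have affected how well it was dispersed.

Sonicate as usual, mix well, make tenfold dilutions, and spread equal volumes on each agar in duplicate. Incubate the plates together and count those with roughly 30 to 300 colonies, checking again later for slow growers. Calculate CFU/ml as colonies multiplied by the dilution factor and divided by the milliliters plated. For each disk, divide the xylitol value by the plain agar value, then report the mean and spread of the six ratios at each concentration.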